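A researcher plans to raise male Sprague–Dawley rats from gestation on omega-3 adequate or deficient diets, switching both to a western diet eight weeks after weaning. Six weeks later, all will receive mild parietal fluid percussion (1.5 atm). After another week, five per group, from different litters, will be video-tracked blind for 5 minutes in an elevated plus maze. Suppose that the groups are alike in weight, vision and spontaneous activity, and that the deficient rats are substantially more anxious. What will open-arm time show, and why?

Open-arm time reflects a rat's urge to explore set against its aversion to exposed spaces, so I would first ask whether reduced movement could imitate anxiety. Both groups receive the same mild injury, have a week to recover and are alike in spontaneous activity. Crossing an arm takes only seconds out of the 300 available, so it would take a marked motor deficit in one group to explain a large gap. Your conditions exclude that, and closed-arm entries will provide a check.

I would also consider a floor, since injury and the western diet could make both groups avoid the open arms. As a rough estimate, uninjured rats spend 60–90 seconds there, and your injured, diet-adequate rats might spend 40–60. They would have to fall to around 10–15 seconds before a further reduction became hard to see, which is unlikely after mild injury under ordinary dim lighting. Five minutes on a first exposure is also short enough to keep the conflict between exploration and avoidance active.

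You should expect less open-arm time in the deficient rats, perhaps roughly 15–30 seconds against 40–60, with a smaller proportion of open-arm entries and similar closed-arm entries. With a standard deviation of around 15 seconds, a 30-second gap would usually be detected with five per group, although a smaller one could miss significance. The reduction will reflect their greater anxiety, and you can attribute it to early dietary history under these shared conditions of western diet and injury.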